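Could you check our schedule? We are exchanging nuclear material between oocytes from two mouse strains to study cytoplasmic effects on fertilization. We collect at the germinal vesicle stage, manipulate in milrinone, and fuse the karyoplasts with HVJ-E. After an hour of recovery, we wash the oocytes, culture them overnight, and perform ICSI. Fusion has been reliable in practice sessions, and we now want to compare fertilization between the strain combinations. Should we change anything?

Keep your schedule. A rest before ICSI becomes a concern when spindles are exchanged at metaphase II. Aspiration and fusion, even with HVJ-E, can activate those eggs, letting meiosis resume without sperm. Injecting first and transferring immediately can help there, although results differ between laboratories and you would need to compare both orders yourself.

Your oocytes are manipulated at the germinal vesicle stage. They have no metaphase II arrest to lose, and they must mature before they can be fertilized normally.

1. Confirm fusion and allow your usual recovery.
2. Wash out the milrinone and manipulation drugs thoroughly, then mature the oocytes overnight.
3. Select those with a first polar body and perform ICSI.
4. Inject unreconstructed oocytes matured alongside them, so that effects of culture are not mistaken for effects of transfer.
5. Count zygotes with two pronuclei and a second polar body.

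For each strain combination, report that count both per reconstructed oocyte and per injected oocyte. This will help you separate poor maturation from poor fertilization.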